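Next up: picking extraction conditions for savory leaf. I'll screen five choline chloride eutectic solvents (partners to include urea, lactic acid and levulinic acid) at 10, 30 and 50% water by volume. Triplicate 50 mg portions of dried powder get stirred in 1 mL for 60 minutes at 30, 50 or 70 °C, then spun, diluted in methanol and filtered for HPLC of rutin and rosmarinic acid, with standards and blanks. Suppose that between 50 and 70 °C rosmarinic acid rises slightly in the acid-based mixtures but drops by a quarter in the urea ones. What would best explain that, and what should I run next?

Heating should thin these solvents and speed extraction, so a falling yield makes me think something is consuming the product. At roughly 1–2% of the leaf, rosmarinic acid would reach only 0.5–1 mg/mL, or about 1–3 mM, making saturation unlikely.

Could the water be doing the extracting? It probably contributes, especially at 50%, but both solvent families contain the same amounts, so it cannot by itself explain opposite temperature trends.

I also can't assume urea is inert. It is present at roughly 5–9 M, so decomposition of just 0.1% during preparation and heating would give several millimolar ammonia, exceeding the analyte. Mild alkalinity promotes oxidation of rosmarinic acid's catechols and cleavage of its ester, whereas the acidic mixtures protect it. Losing a quarter in an hour needs a half-life of only about 2.4 hours, which is plausible at 70 °C.

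My best explanation is therefore base-promoted degradation in the hot urea mixtures. Next I'd incubate rosmarinic acid standard in the urea and lactic acid solvents at 50 and 70 °C, sampling at 0, 15, 30 and 60 minutes into acidified methanol. I'd measure pH on water-diluted aliquots and include an acidified urea mixture, which should largely prevent the loss. Meanwhile, I'd favour the acid-based solvents.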